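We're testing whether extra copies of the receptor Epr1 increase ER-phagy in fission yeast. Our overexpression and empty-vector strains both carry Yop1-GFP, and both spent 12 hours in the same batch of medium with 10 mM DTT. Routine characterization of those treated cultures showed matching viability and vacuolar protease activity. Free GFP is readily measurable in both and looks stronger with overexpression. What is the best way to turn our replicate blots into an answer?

Quantify free GFP as a share of free plus full-length signal in every lane, using unsaturated, background-subtracted bands, and compare the strains across replicates.

DTT distorts such comparisons when it suppresses vacuolar proteolysis in one group more than another, as can happen when it is ranked against starvation. Your strains had identical exposure and have matching protease activity, so cleavage is a fair basis for comparing them. Report the difference with its uncertainty. A reproducibly higher share supports the conclusion that extra Epr1 increases ER-phagy under this treatment.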